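A hasty reader credits poor antigen presentation after Sec22b knockdown entirely to blocked traffic from the endoplasmic reticulum. But these immune cells can also lose, possibly by misrouting, endosomes containing IRAP, an enzyme that itself supports presentation.

Similarly, shortening a protein's tail can seem to eliminate its affinity for the adaptor 14-3-3, when cells are also failing to add enough of the phosphate that binding needs. Both experiments bundle two defects under one label.

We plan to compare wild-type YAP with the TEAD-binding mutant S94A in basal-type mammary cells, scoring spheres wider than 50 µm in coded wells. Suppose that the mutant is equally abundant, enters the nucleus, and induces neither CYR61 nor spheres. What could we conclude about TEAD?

These controls confirm the intended damage without examining what else was damaged. TEAD binding is the label here, and the counterpart of the missing endosomes or phosphate is weakened association with serum response factor. Declaring TEAD necessary would get the result backwards, because S94A abolishes sphere formation and IL6 induction while TEAD depletion increases both. The mutant shows only that the altered region is required. To ask about TEAD, proceed as follows.

1. Identify the expressed TEAD paralogs and knock them down together.
2. Compare vector and wild-type YAP under control and TEAD shRNA.
3. Verify that CYR61 and ANKRD1 fall.
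4. Count an undiminished YAP effect as evidence against a requirement, and check the hairpins by restoring shRNA-resistant TEAD.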